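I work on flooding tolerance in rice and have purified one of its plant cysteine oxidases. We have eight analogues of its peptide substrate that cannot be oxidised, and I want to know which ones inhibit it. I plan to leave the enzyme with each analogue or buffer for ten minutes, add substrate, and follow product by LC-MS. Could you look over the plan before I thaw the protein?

Add each analogue together with the substrate for your main screen. In Arabidopsis PCO4, prior exposure to unreactive mimics can raise rates several-fold, making an inhibitor look like an activator. Your buffer control never meets the analogue, so it cannot correct for this.

Run the ten-minute preincubation as a separate condition. For each order, divide the initial rate by its own buffer control, and call inhibitors from simultaneous ratios below one by more than control scatter. The evidence covers only PCO4, so first compare both orders on a few analogues. If they agree, your original plan is reasonable.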